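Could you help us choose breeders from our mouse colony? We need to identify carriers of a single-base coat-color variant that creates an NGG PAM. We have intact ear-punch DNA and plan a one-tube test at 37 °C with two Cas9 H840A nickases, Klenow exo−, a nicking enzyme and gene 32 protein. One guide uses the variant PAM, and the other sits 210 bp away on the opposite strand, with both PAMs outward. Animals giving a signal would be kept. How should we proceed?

Most people would first match primers to the exposed flaps and approve them on overall melting temperature (Tm). That could make your carriers score as noncarriers. The polymerase seems unable to pass the Cas9 at the other end, so its first product lacks that flap sequence. The returning primer must hold by its 3′ overhang alone, despite gene 32 protein weakening the duplex.

Build each primer from a 5′ nicking tail, 16 bases complementary to protospacer positions 16 to 1, and an overhang continuing inward beyond the PAM-distal end. Above all, lengthen that overhang until its separately calculated nearest-neighbor Tm exceeds 50 °C, typically at 15–25 bases. The flap segment needs little tuning.

Your variant is well placed, because Cas9 requires that PAM base. Preincubate with loaded Cas9 for 15 minutes, then amplify for 90 minutes using 50 nM of each primer and 8 µM gene 32 protein. Read the product with an internal probe. Because the Tm rule is empirical, check known carriers, known noncarriers and a no-Cas9 control before selecting breeders.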